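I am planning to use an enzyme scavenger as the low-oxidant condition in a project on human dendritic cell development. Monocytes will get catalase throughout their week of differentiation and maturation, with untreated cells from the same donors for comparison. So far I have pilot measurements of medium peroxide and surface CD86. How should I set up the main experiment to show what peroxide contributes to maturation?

Oxidants inside and outside these cells can move in opposite directions during prolonged scavenging, apparently because the cells increase production. Your intended low-oxidant condition could therefore be high inside. Support for this is still limited, so measure both compartments in each culture, using Amplex UltraRed with peroxidase for medium and CellROX for cells. Compare background-subtracted medians within donors.

Next, cross catalase and no catalase with vehicle, DPI or MitoQ, at doses that dim CellROX without harming viability. If suppressing oxidants cancels catalase's effect on CD86, excess is implicated. If it reproduces or enhances that effect, loss is likelier.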